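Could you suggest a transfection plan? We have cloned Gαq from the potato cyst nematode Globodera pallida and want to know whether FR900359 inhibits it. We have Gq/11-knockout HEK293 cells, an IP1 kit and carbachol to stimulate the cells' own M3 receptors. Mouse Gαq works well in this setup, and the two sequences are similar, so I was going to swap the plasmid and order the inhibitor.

Supply the chaperone RIC-8A and extra M3 together from your first transfection. A nematode Gαq can be silent where mouse Gαq responds, and stay silent with either addition alone, so trying them separately could make you discard both. Poor folding plus weak coupling is a plausible, unproven cause.

1. Transfect 2.8 million cells per 10 cm dish with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3, 2.4 µg empty vector and 24 µg polyethylenimine.
2. Alongside, run each addition alone and neither, all with matched controls lacking Gαq. Mouse Gαq validates only the assay.
3. After 48 hours, stimulate 50,000 cells per 384-well plate well in LiCl buffer for 40 minutes at 37 °C, titrating carbachol to 100 µM.
4. Require stimulated minus unstimulated IP1 to rise with dose and exceed its control across three independent transfections. If nothing responds, check expression and localization.
5. Choose the carbachol dose for FR900359 tests from that curve. Confirm inhibition by calcium mobilization, reporting each potency separately.

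Evidence is thin and results vary between labs, so let this pilot confirm what your protein needs.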